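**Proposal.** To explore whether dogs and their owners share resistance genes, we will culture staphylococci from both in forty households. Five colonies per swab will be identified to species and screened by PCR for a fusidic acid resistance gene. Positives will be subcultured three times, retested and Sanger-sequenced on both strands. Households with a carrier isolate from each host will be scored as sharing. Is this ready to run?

**Review.** The confirmation has several layers, but each requires only that some target be available to amplify. When tests have the same requirement, one circumstance can mislead them all. For example, two antibody stains can both miss a protein present in mouse tissue, possibly because its shape denies both the access that they need.

Here that circumstance is trace template, and the result is false positives. Staphylococcal isolates can stay PCR-positive through five single-colony passages with the gene a thousand to millions of times below carrier abundance. Extracellular DNA is a plausible but unproven source. Reading both strands would identify the template without establishing its owner, so you could report sharing where neither isolate has the gene.

Please revise the definition of a carrier, because restreaking plus amplicon sequencing cannot support it. Add replicate qPCR for the target and single-copy *tuf* on equal DNA inputs, with a verified carrier, a noncarrier and an extraction blank. Require approximately one or more copies per genome, and report values near 0.001 or below separately. If positives are few, sequence their genomes instead, and score a household only when both isolates contain the gene at about chromosomal depth or higher.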